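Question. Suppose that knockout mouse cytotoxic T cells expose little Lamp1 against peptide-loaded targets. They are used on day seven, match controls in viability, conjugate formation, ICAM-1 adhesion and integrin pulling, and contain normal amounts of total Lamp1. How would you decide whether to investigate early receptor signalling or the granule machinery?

Model answer. A shortage of the marker itself is excluded, since total Lamp1 is normal.

We would be inferring one internal step from a final output, and an output can vanish because some other prerequisite fails. The usual test, PMA plus calcium ionophore, bypasses TCR signalling but can leave robust degranulation dependent on integrin contact. Poorly gripping cells may then be mistaken for secretion mutants. Labs differ on this, so contact normally needs checking. However, that error requires faulty adhesion or force transmission, and these cells conjugate, adhere and pull normally.

The ordinary bypass experiment is therefore appropriate. Stimulate both genotypes with targets, with and without 10 ng/mL PMA and 1 µM A23187, alongside unstimulated and drugs-only wells. Measure Lamp1 and CD69 at 90 minutes. Restored Lamp1 points to early signalling. If CD69 rises normally but Lamp1 stays low, pursue granule transport, docking and fusion.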